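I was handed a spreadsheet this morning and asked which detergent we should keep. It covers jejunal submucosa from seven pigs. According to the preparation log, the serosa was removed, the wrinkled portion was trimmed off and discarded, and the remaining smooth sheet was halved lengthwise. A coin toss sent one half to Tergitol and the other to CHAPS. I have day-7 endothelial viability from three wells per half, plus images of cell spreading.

The lengthwise cut makes me stop for a moment. It causes trouble when it puts smooth submucosa in one bath and wrinkled submucosa in the other. Endothelium can fare so much better on the smooth region that the poorer detergent appears to win, and passing DNA checks would tell me nothing about that.

Could it have happened here? No, because the wrinkled portion was in the bin before anyone halved the sheet. Both detergents received smooth tissue from the same animal, assigned by chance. The halves are proper pairs, and the ordinary paired analysis is right.

I'll average the three wells for each half and subtract CHAPS from Tergitol for each pig. That gives seven differences. I'll report their mean with a 95% interval of ± 2.447 × SD/√7, plot them to see whether the animals agree, and check that the spreading images point the same way.

If the interval clearly favors one detergent, I'll recommend it, describing the result as applying to smooth jejunal submucosa in culture. I don't need any new tissue.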